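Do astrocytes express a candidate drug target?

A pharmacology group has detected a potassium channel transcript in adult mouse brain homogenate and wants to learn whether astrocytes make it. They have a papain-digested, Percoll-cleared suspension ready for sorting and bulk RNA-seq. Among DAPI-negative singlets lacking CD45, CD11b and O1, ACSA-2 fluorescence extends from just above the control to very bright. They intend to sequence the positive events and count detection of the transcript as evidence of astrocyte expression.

That wide fluorescence range suggests two populations, high and intermediate. Sequencing pools their RNA, so measured abundance is approximately (1 − w)H + wI, where H and I are each population's abundance and w is the intermediate share of RNA.

For neuronal and endothelial transcripts, I exceeds H. Neuronal death does not make I zero, since anucleate fragments can pass viability gating. Therefore minimize w: distinguish intermediate events by their forward and side scatter, and collect only ACSA-2-high cells. No general value of w is established, so verify Syt1 and Tie1 depletion before crediting astrocytes with the channel.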